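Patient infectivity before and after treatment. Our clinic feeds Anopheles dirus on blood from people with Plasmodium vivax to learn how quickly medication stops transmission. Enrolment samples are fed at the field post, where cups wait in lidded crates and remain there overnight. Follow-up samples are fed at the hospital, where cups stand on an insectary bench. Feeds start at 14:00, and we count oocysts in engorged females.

Comparing visits directly assumes that a fixed hour and full engorgement make feeds equivalent, but it overlooks the dark crates. Darkness around the meal increases Plasmodium falciparum prevalence and intensity in Anopheles coluzzii despite similar meal sizes. If our species behave likewise, the medication will look too effective.

1. At both sites, keep cups dark for three hours beforehand, under foil during feeding, and in opaque containers for about 18 hours afterwards. Then resume 12:12 lighting. This removes the unequal exposure.
2. Run both visit types at each site and check enclosure temperature and humidity, so that location cannot mimic treatment.
3. Split cohorts fed the same blood between dark and lit cups in one incubator over several feeds, comparing meal sizes, because the effect is untested in these species.
4. Fit binomial prevalence and negative binomial counts, with visit and lighting fixed and patient, feed and cup random, to allow for clustering.
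5. Report enrolment values beside 100 × (1 − follow-up/enrolment) for both outcomes, because prevalence saturates.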